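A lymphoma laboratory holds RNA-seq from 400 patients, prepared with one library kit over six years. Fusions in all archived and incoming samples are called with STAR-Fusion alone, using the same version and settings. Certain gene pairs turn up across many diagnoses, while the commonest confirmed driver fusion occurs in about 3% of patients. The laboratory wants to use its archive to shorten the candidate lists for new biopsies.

A pair is reported either because it is present or because library preparation or alignment imitates it. Let p be its prevalence, s the detection sensitivity and e the false-call probability. Its expected reported frequency is f = ps + (1 − p)e. With p at most about 0.03, an f above 0.10 must consist mostly of background.

Now suppose several callers were pooled. With independent errors, e would become 1 − (1 − e₁)(1 − e₂)…, which is at least the worst caller's rate. One program's mistakes could then condemn a pair that reliable programs found in a new biopsy, and agreement would have to be counted before frequency.

Here, however, a single caller produced both the archive and the new calls. The e in the table belongs to the very process being filtered, and there are no votes to separate.

The ordinary calculation therefore holds. Harmonize gene names, count each patient once per pair, divide by 400 and remove pairs above 10%. Keep known pathogenic pairs for review, and check that confirmed cases pass when omitted from the table.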